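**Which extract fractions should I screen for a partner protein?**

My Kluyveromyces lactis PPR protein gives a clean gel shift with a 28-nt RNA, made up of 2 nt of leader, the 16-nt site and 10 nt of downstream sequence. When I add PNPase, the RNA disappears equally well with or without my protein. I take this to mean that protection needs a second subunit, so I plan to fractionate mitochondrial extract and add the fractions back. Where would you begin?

Those 10 nt downstream of your site stand out. PNPase is processive, and after engaging a tail it can degrade through a short occupied site, presumably by displacing the protein. Around 8 nt may suffice. Your result therefore does not yet call for a partner, and I would do the following before fractionating anything.

1. Reorder the RNA so that it stops 0–1 nt after the site, with a 3′ hydroxyl. This is the change that matters most. Keep your 2-nt leader and label the 5′ end.
2. Make sure you have the whole site. Allow about one nucleotide per repeat, bearing in mind that searches can overlook fungal repeats. If the native motif has a longer form, use it.
3. Start with trace RNA and about 1 µg protein in 15 µL, held on ice for 20 minutes.
4. Add 0.2 µg PNPase and incubate for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.
5. On a denaturing gel, divide the full-length signal by that in a protein-only lane, which allows for nucleases in your preparation. You should not expect a smaller band, and protection may be incomplete.
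6. Verify that the RNA is destroyed when BSA replaces your protein, that more protein saves more RNA, and that a nonbinding RNA of similar length and composition is not saved.
7. If nothing survives, gel-shift the new RNA before drawing conclusions.

Run your old substrate alongside. The basis for this advice is narrow, and other labs have mixed results. Some tight binders stop PNPase perfectly well on tailed RNA.

If the new RNA is specifically protected, your protein can shield that end by itself, although its role and any partners in cells remain open questions. To locate its boundary, try Dis3 on a separate RNA with about 9 nt upstream and 12 nt downstream. The product should span the upstream flank, the site and another 3–5 nt.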